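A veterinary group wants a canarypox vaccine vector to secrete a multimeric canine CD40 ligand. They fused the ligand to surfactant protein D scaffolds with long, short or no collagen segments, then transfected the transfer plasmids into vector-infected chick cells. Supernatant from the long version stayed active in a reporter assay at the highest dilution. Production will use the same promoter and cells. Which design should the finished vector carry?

The dilution factor giving a fixed, unsaturated signal is proportional to concentration, C, times activity per unit protein, S. For two designs, therefore:

Activity ratio = (C₁/C₂) × (S₁/S₂).

Even if S carries over, C can change when expression moves from plasmid to genome. Collagen-containing fusions can lose enough yield to reverse the ranking, and repeating transfections never measures that loss.

So build both the winner and the best collagen-free design, trying a flexible linker before the ligand. Match multiplicity of infection and harvest time, then choose by the recombinants' activity per volume. Evidence is limited to one fusion partner in vaccinia, so this comparison checks whether canarypox is affected.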